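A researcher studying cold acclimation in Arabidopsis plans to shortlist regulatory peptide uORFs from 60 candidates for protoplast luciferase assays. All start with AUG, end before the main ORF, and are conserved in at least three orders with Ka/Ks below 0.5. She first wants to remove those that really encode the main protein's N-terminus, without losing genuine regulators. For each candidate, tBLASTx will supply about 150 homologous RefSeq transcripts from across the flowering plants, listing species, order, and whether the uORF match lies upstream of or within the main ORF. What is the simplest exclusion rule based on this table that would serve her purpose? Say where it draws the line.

Start with what each kind of candidate should produce. A sequence that really encodes the main protein's N-terminus, but appears separate in Arabidopsis through a transcript error or unusual splice form, should fall within the main ORF in most homologues. A genuine regulatory uORF should lie upstream in most. Conservation and low Ka/Ks cannot distinguish them, because ordinary protein-coding sequence satisfies both criteria.

The simplest conceivable rule would discard a candidate after any match within a main ORF. With about 150 transcripts, that is too severe. Many RefSeq plant models are computational predictions, and a misplaced start, alternative splice or sequence error can fuse a real uORF to the downstream frame. If just one percent of records were independently affected, nearly four in five genuine candidates would show at least one fusion. Requiring fusions in two or three orders suffers from the same accumulation, so the rule needs a proportion.

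Next consider what to count. Transcripts are not independent, since one heavily annotated species can contribute many isoforms. Giving each species one vote fixes this using a column already present. Uneven sampling of orders could matter too, particularly if a fusion arose once in the grasses. However, with homologues drawn from across flowering plants, a single order is unlikely to supply most species, so elaborate phylogenetic weighting would add little.

Finally, place the line. The two classes should cluster towards opposite ends of the scale, making the exact cutoff unimportant for most candidates. For intermediate cases, wrongful exclusion loses a regulator permanently, whereas wrongful retention costs a few luciferase constructs. That favours requiring a majority before discarding anything.

She should exclude a candidate when more than half of the species with a match place it within the main ORF, scoring each species by most of its transcripts and counting ties as upstream. Everything at or below half stays. This should separate the clear cases reliably, although the precise boundary is a judgement.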